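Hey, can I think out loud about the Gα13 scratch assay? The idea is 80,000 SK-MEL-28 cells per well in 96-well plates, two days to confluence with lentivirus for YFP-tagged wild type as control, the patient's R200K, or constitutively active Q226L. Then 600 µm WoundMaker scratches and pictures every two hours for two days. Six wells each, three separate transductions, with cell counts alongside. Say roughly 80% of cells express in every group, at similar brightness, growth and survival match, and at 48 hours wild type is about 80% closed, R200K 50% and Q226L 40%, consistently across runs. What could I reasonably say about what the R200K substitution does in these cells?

A scratch closes through cell movement and changes in cell number. Your growth and survival match, so the gap points to movement. I did wonder whether lentivirus or extra tagged Gα13 could shift the wild-type baseline, but all three groups share the virus, tag and overexpression. To create this difference, that burden would have to fall unevenly, and you have about 80% expressing at similar brightness throughout. Even if wild type differs somewhat from untransduced cells, what separates it from R200K is the substitution.

The effect is also substantial, at 30 percentage points, or nearly 40% less closure, and it repeats across three transductions, which are your replicates for statistics. Q226L moves the same way and a little further, as you'd expect if R200K were activating.

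So you can reasonably say that R200K reduces SK-MEL-28 migration relative to wild-type Gα13, lowering 48-hour wound closure from about 80% to 50% without altering growth or survival, and that its resemblance to Q226L is consistent with a gain of function.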